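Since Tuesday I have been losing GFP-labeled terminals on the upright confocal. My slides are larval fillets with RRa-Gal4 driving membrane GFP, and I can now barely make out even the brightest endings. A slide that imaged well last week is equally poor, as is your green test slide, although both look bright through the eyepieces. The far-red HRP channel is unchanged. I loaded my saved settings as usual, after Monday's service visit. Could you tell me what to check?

The likeliest cause is a change to the green excitation or detection path during Monday's service. Bright fluorescence through the eyepieces and a poor test slide clear your samples, while normal far-red makes a general scanner or objective fault unlikely.

Please use the green test slide and check these in order:

1. Confirm that the 488 nm laser is on and, if it is an argon, warmed up and out of standby. Saved settings may not restore this.
2. Build a fresh GFP configuration with 488 nm excitation, the matching dichroic, detection at about 500 to 550 nm and a pinhole of 1 Airy unit. If this works, save it, because the old file may now select the wrong hardware.
3. Scan at 488 nm with the transmitted light detector. An unusually dim image suggests poor laser delivery, which we can confirm with a power meter.
4. If excitation looks normal, open the pinhole fully. A return from almost nothing suggests misalignment, although some brightening is expected. Then try another detector, if available, to identify a detector fault.

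If the first two steps do not fix it, send us your results and an image from last week with its metadata, and we will call the engineer back. Meanwhile, keep your slides dark at 4°C and use another confocal, since turning up the laser could bleach them.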